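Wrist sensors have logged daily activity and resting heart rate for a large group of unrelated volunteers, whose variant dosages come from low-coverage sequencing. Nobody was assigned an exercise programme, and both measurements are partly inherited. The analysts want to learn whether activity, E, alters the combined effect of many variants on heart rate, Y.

Consider how these readings would arise if heart rate instead altered genetic effects on activity:

E = h + c·gY + noise

Here h and g are centred genetic values and Y is standardized. For simplicity, take c positive and Y independent of both.

The association between the traits now varies with g. A discovery scan, Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates, over dosages Gⱼ therefore yields a score S_int = ΣbⱼGⱼ that tracks g.

Consequently, S_int×E contains roughly c·g²Y, whose covariance with Y is c·Var(g). This is positive in any new sample, so neither replication nor robust standard errors can remove it.

We need a multiplier that tracks activity without carrying gY. The additive discovery scan E ~ dⱼGⱼ + covariates supplies one, S_E = ΣdⱼGⱼ, which estimates h. With S_add = ΣaⱼGⱼ, standardize the scores in separate volunteers and test β₄ in:

Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε

Since either trait could be the modifier, repeat both scans and this fit with roles reversed, correcting for both tests. Given reasonable power each way, a lone signal indicates directional asymmetry, without identifying a causal effect. S_E captures only part of activity, so power falls, and a poorly predictive score makes the approach unsuitable.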